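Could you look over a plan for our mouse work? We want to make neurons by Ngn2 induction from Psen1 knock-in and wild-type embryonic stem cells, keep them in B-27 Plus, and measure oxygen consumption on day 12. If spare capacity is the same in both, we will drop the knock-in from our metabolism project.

Respiration readings reflect both genotype and growth medium. Human presenilin-mutant Ngn2 neurons match controls at day 12 in B-27 Plus, yet lose spare capacity in a B-27 minus antioxidants recipe, by day 12 with miR-9/9* and miR-124 or day 20 without. Not every lab sees this, and mouse cells might behave differently, so test yours. Divide each genotype between those media on day 5, then assay and count cells on days 12 and 20. Switch if a deficit reproducibly appears or grows while wild-type cells stay healthy. Keep the knock-in until that comparison is finished.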